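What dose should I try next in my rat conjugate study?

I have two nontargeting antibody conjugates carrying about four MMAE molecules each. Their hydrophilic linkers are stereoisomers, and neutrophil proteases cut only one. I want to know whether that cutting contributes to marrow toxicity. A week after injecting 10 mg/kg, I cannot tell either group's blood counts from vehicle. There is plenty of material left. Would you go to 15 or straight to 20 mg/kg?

**Best answer:** Stay at 10 mg/kg and give it four times. The damage seen within a week seems to come largely from hydrophobicity and nonspecific uptake, which your isomers should share. Protease susceptibility appears to act gradually over repeated doses. A bigger bolus could simply hurt both groups without answering your question.

Inject intravenously on days 1, 8, 15 and 22, keeping a vehicle arm and ideally five or six rats per arm. Get neutrophil and reticulocyte counts before the second and fourth injections and on day 28 or 29. Your main endpoint is the gap between conjugates from day 22 onward. On day 29, take sternum and femur for myeloid and erythroid grading. If money is short, sacrifice no animals at interim points, but keep every injection.

Counts that start together and then fall with the cleavable isomer, backed by histology, support your hypothesis, provided antibody exposure and plasma binding match. There is little evidence on how few doses would suffice, so let your serial bleeds show when any gap opens.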